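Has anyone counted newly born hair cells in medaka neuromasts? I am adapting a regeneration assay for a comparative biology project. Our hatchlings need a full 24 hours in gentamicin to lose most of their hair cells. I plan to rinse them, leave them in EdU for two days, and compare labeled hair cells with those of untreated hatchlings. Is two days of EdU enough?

The start time matters more. Add EdU with the gentamicin, then chase for 48 hours in plain medium, giving controls EdU alone over the same 24 hours. The zebrafish concentration, 500 µM, is a starting point.

In zebrafish, proliferation peaks about 12 to 21 hours after injury. Precursors that finish replicating before your rinse will produce unlabeled hair cells, so regenerating fish could resemble controls however long you label.

Evidence for this is thin even in zebrafish, and medaka timing may differ. Pilot EdU during exposure, after washout and throughout both.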